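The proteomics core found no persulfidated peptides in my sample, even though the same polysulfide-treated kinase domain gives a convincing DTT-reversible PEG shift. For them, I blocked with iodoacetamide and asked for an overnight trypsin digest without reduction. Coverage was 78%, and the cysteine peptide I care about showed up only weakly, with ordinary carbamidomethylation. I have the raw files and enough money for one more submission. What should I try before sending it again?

Search the raw files again before spending anything. My best bet is that the capped persulfide decayed overnight, since it is a disulfide that can exchange or lose sulfur at digestion pH. However, a routine search would also miss any that survived.

Make carbamidomethylation (+57.021 Da) variable rather than fixed, and add capped persulfide (+88.994), its two-sulfur counterpart (+120.966) and cysteine oxidation (+31.990 and +47.985). Extract your peptide's ion chromatograms manually at 5 to 10 ppm. Also look for disulfide-, trisulfide- and tetrasulfide-linked peptide pairs, which could explain the weak signal.

What you find points to the fix:

- Linked peptides suggest exchange or incomplete capping, so cap under denaturing conditions and digest faster at lower pH. They could also come from a sulfur-bridged dimer, which may split during PEG labeling and mimic persulfide. Run unlabeled, treated protein unboiled on a nonreducing gel, and if it is mostly dimer, target the linked peptides.
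- Only ordinary carbamidomethylation suggests sulfur loss, which iodoacetamide can promote, or low occupancy. Monobromobimane generally preserves persulfides better (+222.046 versus +190.074 for thiol).
- Weak signal in every form may mean an awkward tryptic peptide. If it falls outside roughly 7 to 25 residues, change protease.
- Cysteines in the missing 22% could be the real site. Check by running the PEG assay on a serine mutant of your candidate.

For the next preparation, desalt 20 to 50 µg of freshly treated protein and immediately cap with 2 to 5 mM monobromobimane in 6 M urea at pH 7.4 for 20 minutes in the dark. Exchange into pH 7 buffer with under 1 M urea, digest with 1:20 trypsin for two hours at 37 °C, acidify and keep cold. Arrange a same-day run and confirm that the core will add no reductant.

Ask them to target the predicted masses and, if the submission allows, include an aliquot treated with DTT after capping, where the persulfide peak should vanish.

If trypsin suits the site poorly, use pepsin near pH 2, which also suppresses exchange. If you only need proof of added sulfur, intact mass on the capped protein is the safer use of your last submission.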